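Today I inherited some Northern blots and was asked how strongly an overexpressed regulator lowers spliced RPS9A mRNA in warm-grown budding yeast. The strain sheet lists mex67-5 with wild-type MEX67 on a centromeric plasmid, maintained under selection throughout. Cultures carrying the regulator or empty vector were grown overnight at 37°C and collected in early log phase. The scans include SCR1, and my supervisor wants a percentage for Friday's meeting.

My first thought is that export arrest can let the nuclear exosome deplete mature mRNA and hide repression. That would call for mex67-5 rrp6Δ and a harvest while control signal remained ample. But these cells carry wild-type MEX67 and grow at 37°C, so export is working and I need no deletion.

I will normalise spliced bands to SCR1 and report 100 × (1 − regulator/empty vector). Labs disagree on how general that depletion is, so control bands always deserve a look, and I will check that mine are comfortably quantifiable.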